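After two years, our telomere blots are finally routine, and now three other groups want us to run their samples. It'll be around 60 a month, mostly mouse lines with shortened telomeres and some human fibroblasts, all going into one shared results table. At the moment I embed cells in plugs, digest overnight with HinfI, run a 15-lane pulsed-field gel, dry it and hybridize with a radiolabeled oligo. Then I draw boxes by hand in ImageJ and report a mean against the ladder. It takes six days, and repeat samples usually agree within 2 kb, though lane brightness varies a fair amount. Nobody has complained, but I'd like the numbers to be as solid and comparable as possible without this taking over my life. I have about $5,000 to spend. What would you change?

I'd keep the assay, correct for subtelomeric DNA, and add shared controls and automated analysis. Your repeatability is respectable, but HinfI fragments include roughly 10 kb of flanking DNA in C57BL/6 mice, against a few in humans. A shortened mouse line can therefore match a fibroblast in your table while having much shorter repeats.

- Estimate the offset for each mouse background, since it may differ. Run equal amounts of digested DNA, measured by Qubit, from samples spanning a wide length range. Fit mean length against total lane signal within each gel. Only repeats bind probe, so the intercept at zero signal estimates the flank to subtract. Check linearity and agreement between gels.
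- Spend about $3,000 on long-read telomere sequencing of four to six samples spanning both species and your length range. Get a quote for telomere enrichment, and blot the same material. This checks the mouse offset and supplies the human one. Include your shortest lines, where subtraction is least reliable.
- Put about $700 into large batches of plugs from one short and one long reference line. Run both on every gel, and repeat runs that fall outside limits set from the first ten.
- Replace hand-drawn boxes with WALTER or a fixed ImageJ macro. Use one background rule and calculate the mean as total signal divided by the sum of signal over length at each position, since longer telomeres bind more probe. Reanalyze some old gels before switching.
- Ask for frozen pellets with a fixed cell count, around a million per plug, along with strain and passage. That should even out brightness, which matters most on calibration gels.
- Use the remainder for a wider comb and casting stand, if your tank allows, and a trial of HinfI plus RsaI, which may trim more flanking DNA. Settle the digest before calibrating.

With two ladders and two references, you have 11 sample lanes, or six gels a month. Set two submission dates monthly, hybridize gels together and charge for consumables. If that is still too much, flow-FISH is faster for routine ranking, though it needs its own validation and loses the length distribution.

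In the table, record species, strain, enzyme, gel and measured fragment length, with estimated repeat length and its uncertainty in a separate column for comparisons between species. Tell everyone that differences under 2 kb need replicates on the same gel.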